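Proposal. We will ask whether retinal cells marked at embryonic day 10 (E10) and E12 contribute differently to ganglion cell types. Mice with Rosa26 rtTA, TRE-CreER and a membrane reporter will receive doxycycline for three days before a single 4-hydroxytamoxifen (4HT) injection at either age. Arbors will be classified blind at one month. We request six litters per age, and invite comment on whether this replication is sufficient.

Review. Replication can't be judged until the yield is known, and the design puts that yield at risk. It ties first use of an inducible promoter to a late event, leaving it quiet throughout the earliest stages. Inducibility can decay during such a wait, probably as a result of epigenetic silencing.

The three-day lead means that doxycycline begins at E7 in one arm and E9 in the other. Both are past the point, around E5, beyond which this Tet-controlled driver yields few or no ganglion cells. Twelve litters could leave almost nothing to classify, and a stronger 4HT dose would not repair that. Any difference between arms would also be confounded with the doxycycline start.

Please give both arms the same start within E2–E4, scheduled from the plug, however distant the injection. I suggest piloting 1 mg/mL in drinking water from E3 until a day after 4HT. Include doxycycline-only litters, because the comparison requires that the injection set the time of marking.

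Then derive the numbers from the pilot. For each age, divide the retinas needed by the fraction that are traceable, allowing for about a third being blank even when the regimen works. If you need 30 and half are usable, request at least 60 per age, spread over several litters, all started on doxycycline at E3.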